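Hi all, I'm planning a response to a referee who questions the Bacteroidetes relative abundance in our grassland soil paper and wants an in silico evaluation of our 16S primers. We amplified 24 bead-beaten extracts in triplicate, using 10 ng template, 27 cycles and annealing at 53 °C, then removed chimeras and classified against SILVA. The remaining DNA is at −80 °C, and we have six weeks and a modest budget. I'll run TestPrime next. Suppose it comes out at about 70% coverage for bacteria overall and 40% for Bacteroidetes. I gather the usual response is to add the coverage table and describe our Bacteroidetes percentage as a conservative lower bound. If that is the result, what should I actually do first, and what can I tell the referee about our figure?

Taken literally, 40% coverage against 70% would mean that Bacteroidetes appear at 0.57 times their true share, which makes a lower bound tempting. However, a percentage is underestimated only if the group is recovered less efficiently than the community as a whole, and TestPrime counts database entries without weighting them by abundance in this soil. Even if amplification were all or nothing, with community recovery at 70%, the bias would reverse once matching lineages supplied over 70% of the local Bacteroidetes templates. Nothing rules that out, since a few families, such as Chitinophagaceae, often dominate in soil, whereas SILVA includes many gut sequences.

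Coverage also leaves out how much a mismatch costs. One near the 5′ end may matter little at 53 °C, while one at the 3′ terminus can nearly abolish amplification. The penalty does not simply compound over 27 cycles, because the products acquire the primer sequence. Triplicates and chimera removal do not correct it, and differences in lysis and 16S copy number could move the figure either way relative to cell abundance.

What measurement could distinguish an excess from a deficit? A finer TestPrime breakdown would still be a prediction. A second general primer pair would have its own competition among templates, so disagreement would not show which pair was wrong. The referee's question concerns the Bacteroidetes share of 16S genes before amplification, and the frozen extracts still hold that. Measuring it in the same DNA also keeps lysis and copy number common to both sides of the comparison.

The first step should therefore be to send about six extracts, spanning the reported range, for PCR-free shotgun sequencing. A subset limits the cost, and sending it now allows about a month for turnaround. Each needs enough depth for a few thousand 16S fragments, classified against the same SILVA release. The ratio of amplicon share to shotgun share can then be examined for departures from one in either direction, judged against counting error and variation among extracts.

The referee should receive the coverage table and this comparison, with the figure described as the Bacteroidetes share of reads obtained with these primers. Confidence is high that "conservative lower bound" is unsupported. Whether the figure is high, low or about right remains open until the measurement is back.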